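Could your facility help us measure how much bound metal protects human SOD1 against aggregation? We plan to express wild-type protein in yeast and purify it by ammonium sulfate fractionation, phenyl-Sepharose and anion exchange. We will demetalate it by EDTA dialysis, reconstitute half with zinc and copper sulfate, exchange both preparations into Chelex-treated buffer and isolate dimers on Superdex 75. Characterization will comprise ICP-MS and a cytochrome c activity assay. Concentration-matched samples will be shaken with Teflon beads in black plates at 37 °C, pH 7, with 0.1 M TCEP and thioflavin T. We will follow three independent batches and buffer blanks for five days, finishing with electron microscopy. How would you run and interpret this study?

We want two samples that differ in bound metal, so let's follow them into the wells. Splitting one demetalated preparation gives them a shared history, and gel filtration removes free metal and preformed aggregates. Between the split and the column, though, only one half sits in copper sulfate. Could that leave a mark that remains after the free metal is gone? Copper and dissolved oxygen readily oxidize thiols, and each SOD1 subunit carries two cysteines outside its disulfide, one on the surface. If oxidation reaches sulfinic or sulfonic acid, even 0.1 M TCEP won't reverse it. Neither cysteine is needed for catalysis, so we could see full metal loading and full activity in a covalently altered protein.

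We can't be sure how that would affect aggregation, but if it blocks assembly, we would report strong or even complete protection by metals when the cause was partly damage. Three batches would repeat the same chemistry, and microscopy would only confirm that fibrils were absent. The beads and reductant worry me less, because both arms share them.

Let's add two checks. First, count free thiols on denatured samples before stripping, after stripping and after reconstitution. Second, run protein as isolated from yeast in the same plates, with its metal content measured, since it bypasses reconstitution. If the reconstituted protein loses thiols, or stays flat while the yeast-metalated protein aggregates, we can't credit metal alone. We would then report as-isolated versus apoprotein, at the occupancy actually found.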